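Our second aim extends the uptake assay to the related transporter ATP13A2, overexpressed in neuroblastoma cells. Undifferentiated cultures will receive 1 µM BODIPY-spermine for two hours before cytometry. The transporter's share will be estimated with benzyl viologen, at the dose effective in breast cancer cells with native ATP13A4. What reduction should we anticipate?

Review: Both host and protein change here, while the inhibitor is assumed to travel intact. Activity against a multistep pathway can depend on the surrounding cell, especially when the drug's target is uncertain. Benzyl viologen may act before the pumping step. If neuroblastoma cells bypass its target, you will underestimate ATP13A2's share.

I would promise no figure. Even with ATP13A4, the drug inhibits native uptake in the cancer line yet fails in overexpressing breast epithelial cells. What reduces uptake there is the competing substrate MGBG, although that guarantees nothing for ATP13A2. Budget for a pilot comparing pretreatment with MGBG (10 µM, 30 minutes) and benzyl viologen (1 mM, 90 minutes) against vehicle, in parental, wild-type and catalytically dead lines. Adopt a blocker only if it shrinks the difference between wild type and mutant without costing viability.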